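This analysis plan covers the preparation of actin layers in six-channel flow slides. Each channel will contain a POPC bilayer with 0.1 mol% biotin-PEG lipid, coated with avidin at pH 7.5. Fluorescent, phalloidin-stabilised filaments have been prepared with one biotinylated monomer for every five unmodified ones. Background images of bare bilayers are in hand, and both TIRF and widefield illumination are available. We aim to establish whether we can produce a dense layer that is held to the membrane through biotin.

Most people would first load in 0.5–1 M KCl and count whatever binds as specific. With avidin, that can suppress the attachment we want. Its positive charge brings negatively charged filaments within reach of the biotin pockets, and at 1 M very little binding is expected in ten minutes. We will therefore load at 50 mM KCl and assess specificity separately.

1. We will saturate the bilayers with avidin and rinse. Control channels will then receive excess free biotin to block the linker.
2. All channels will receive roughly 10–100 nM actin at 50 mM KCl, delivered with a cut tip. Dilute additions limit tangling.
3. We will image about ten minutes after each addition and continue until the test channels plateau, allowing for two to five additions. Controls will receive matching amounts.
4. We will rinse with five to ten channel volumes at the loading salt concentration.
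5. We will measure the area covered by stationary lines in TIRF. Dots will be inspected in widefield for waving tails. Hovering over dense coverage will be read as saturation. Hovering over open membrane will prompt us to check and lower the salt before adding actin.
6. We will compare test and blocked channels. Dense coverage will count as biotin-mediated only if the controls retain little. We may also raise the salt after loading and record what remains.
7. If the controls retain many filaments, we will repeat with neutravidin, which loads at either 50 mM or 1 M. Native streptavidin, being acidic, would require 0.5–1 M.
8. We will confirm retention in the final imaging buffer, since attachment to avidin can respond to salt changes.

These choices rest on mainly qualitative imaging that has not established biotin specificity. Any move to intermediate salt, another pH or charged lipids will require a short salt series with blocked controls.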